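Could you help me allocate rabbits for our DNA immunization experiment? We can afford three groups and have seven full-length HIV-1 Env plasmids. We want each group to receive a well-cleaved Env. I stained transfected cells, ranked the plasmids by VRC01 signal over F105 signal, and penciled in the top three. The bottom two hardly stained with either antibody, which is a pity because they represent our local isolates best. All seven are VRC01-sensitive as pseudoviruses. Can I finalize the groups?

An Env can be abundant, efficiently cleaved and sensitive to VRC01 neutralization while barely staining with VRC01. Its 197 glycan can obscure the CD4 binding site, leaving you dividing one background reading by another. Your local isolates are therefore still candidates.

Before assigning animals, restain all seven with 2G12 and PGT121 for expression, and titrate PGT151, PGT145, F105, b6 and 39F. Subtract mock fluorescence throughout, then divide each signal by an expression marker that binds that Env. Set thresholds with cleaved and uncleaved controls on that same marker.

Shortlist plasmids with strong PGT151 and weak F105, b6 and 39F, whatever their old rank. Remove strong non-neutralizing binders, and hold expressed Envs that bind neither set. For shortlisted and held Envs, check that a cleavage-defective mutant exposes non-neutralizing epitopes without changing expression. Then immunoprecipitate plasma membrane Env with a cleavage-independent antibody and look for predominantly gp120.

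Fill your groups from the confirmed Envs, using local relevance to choose among them. Passing these checks has not been shown to improve immunization.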